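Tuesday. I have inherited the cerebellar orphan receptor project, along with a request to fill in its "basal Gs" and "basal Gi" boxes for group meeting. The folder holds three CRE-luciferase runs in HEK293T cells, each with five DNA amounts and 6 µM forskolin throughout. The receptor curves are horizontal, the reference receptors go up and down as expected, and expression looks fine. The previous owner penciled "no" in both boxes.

Inking in those answers could make me wrong twice, since Gs and Gi working together can give horizontal curves even when the reporter has room to move. I need to tip the balance. I'll redo the DNA series at 0, 5 and 50 µM forskolin, each divided by matched vector, looking for stimulation at the bottom and inhibition at the top. Then I'll silence Gi with pertussis toxin to see whether a rise appears, and use Gαs/olf knockouts to see whether a fall does. Meanwhile, both boxes get "unresolved, no net change at 6 µM."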